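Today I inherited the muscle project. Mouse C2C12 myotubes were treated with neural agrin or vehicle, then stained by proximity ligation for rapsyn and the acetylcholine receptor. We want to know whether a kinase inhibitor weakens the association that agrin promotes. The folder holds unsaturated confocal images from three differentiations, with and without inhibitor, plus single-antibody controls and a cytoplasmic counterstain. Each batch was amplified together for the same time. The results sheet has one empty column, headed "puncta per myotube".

Agrin packs receptors into patches, so one column may not be enough. If new pairs sit too close to resolve, their signals could fuse into larger puncta, and I could mistake a steady count for no response. STIM1 and Orai1 puncta can grow without multiplying, but laboratories get mixed results and the cause is untested. I must find out what our myotubes do.

I will set the inhibitor images aside and begin with agrin versus vehicle. After outlining myotubes on the counterstain and subtracting background, I will use one threshold per batch, taken from the single-antibody controls and low enough to keep vehicle puncta. In Analyze Particles I will exclude tiny noise but skip watershed, shape filtering and any tight size ceiling, so large puncta stay whole.

Each myotube gets a count, total area, integrated intensity and, if it has puncta, mean area (total area divided by count). Whichever distinguishes agrin from vehicle most consistently becomes my primary readout.

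Only then will I test whether the inhibitor shrinks that response, checking nearby thresholds, agreement between area and intensity, and an independent assay of agrin's effect.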